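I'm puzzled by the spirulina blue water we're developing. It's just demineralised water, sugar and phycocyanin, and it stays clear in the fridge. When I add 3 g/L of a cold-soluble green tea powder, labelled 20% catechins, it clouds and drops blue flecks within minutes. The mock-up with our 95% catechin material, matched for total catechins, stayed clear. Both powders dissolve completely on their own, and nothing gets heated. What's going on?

My best bet is acid in the tea powder. Catechins themselves are barely acidic, but the other 80% may include citric or ascorbic acid to keep them stable. Your unbuffered water could easily fall to around pH 4, where phycocyanin loses its net charge and precipitates.

Measure the pH, then bring a tea-free sample to the same value with citric acid. If it clouds too, adjust the dissolved tea to pH 5.5 to 6 with trisodium citrate before adding the blue. At that pH, you can't rely on acidity for preservation.

If the acidified sample stays clear, larger tannins in the cruder powder are probably binding the protein, so ask for a low-tannin grade. Either way, your 95% material at about 0.63 g/L is the fallback. Watch the colour during storage, as catechin browning can turn the blue greenish.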